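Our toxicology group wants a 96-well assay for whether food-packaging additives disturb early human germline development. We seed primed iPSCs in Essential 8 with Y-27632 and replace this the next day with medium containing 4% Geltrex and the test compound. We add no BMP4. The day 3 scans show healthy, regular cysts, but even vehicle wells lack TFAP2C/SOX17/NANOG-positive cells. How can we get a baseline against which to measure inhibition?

Most people would first titrate cell number or put a thicker gel underneath. Neither repairs the likely cause, which is that your Geltrex arrives a day after seeding. That schedule gives epiblast-like or amniotic cysts alone. An overlay within the first few hours gives mixed cysts, where amnion-like cells induce germ cell fate in their neighbours.

1. Coat wells with 1% Geltrex for at least an hour at 37°C.
2. Seed 35,000 cells/cm² in Essential 8 with 10 µM Y-27632.
3. After 2.5 hours, gently exchange for Essential 8 with 4% Geltrex, mixed cold. Keep 10 µM Y-27632 in this mixture, because the cells are freshly dissociated.
4. Remove the inhibitor 24 hours after seeding, and supply fresh overlay every day.
5. On day 3, divide triple-positive nuclei by total nuclei. Vehicle wells should reach a few percent.

Give negative controls 500 nM LDN193189 for the first two days. The best timing is only roughly known, so try 12- and 24-hour overlays alongside before screening, then hold your chosen interval constant across plates.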